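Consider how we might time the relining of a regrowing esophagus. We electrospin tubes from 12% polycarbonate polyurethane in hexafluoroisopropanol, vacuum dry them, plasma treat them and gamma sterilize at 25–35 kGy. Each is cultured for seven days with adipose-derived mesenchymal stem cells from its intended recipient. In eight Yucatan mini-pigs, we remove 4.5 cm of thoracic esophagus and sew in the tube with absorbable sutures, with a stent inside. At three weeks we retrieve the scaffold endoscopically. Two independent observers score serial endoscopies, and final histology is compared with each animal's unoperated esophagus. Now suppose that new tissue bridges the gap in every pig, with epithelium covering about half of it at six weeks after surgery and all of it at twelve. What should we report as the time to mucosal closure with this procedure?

Let's draw the timeline: surgery at week zero, scaffold out at week three, half coverage at week six and full coverage at week twelve. We might first worry that the porous tube weakens in the body and distorts the healing we want to time. To matter, it would have to tear, leak or collapse within those first three weeks. Polycarbonate polyurethane generally degrades over much longer periods, and a stent supports it from inside. With tissue bridging the gap in all eight pigs, we have no sign of such a failure, and much of the relining happens after the scaffold has gone.

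Next we ask whether the observers are really seeing epithelium, since smooth granulation tissue can mislead through an endoscope. Pale squamous lining is usually distinguishable from red granulation, though, and we have final histology against each animal's own esophagus to check continuity. Some error in judging half coverage would not move the endpoint.

Then we consider what the observations resolve. The lining was incomplete at six weeks and complete at twelve, so it closed somewhere between them. Half at six and all at twelve looks like a steady rate, but the advancing edges could have met earlier than the twelve-week examination. Any intervening endoscopies would narrow that window for each pig.

We should report complete mucosal closure by twelve weeks after surgery, which is nine weeks after scaffold retrieval, with about 50% coverage at six weeks and closure occurring between weeks six and twelve. That figure describes the whole procedure as performed, with a seeded scaffold, stenting and retrieval, across a 4.5 cm gap in mini-pigs.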